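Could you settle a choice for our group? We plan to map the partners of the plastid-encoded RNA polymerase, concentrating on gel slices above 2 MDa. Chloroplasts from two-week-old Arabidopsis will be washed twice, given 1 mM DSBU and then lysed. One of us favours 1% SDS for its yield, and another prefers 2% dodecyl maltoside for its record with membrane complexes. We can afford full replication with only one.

That record comes mostly from samples held together by noncovalent forces, whereas yours will be chemically joined before lysis. Such joining shifts the balance between yield and gentleness. Linked subunits can withstand harsher handling, and they may also require it, probably because links in a crowded compartment enmesh them in the surrounding material.

How much harsher cannot be worked out from principle. For DSBU-treated chloroplasts, digitonin is largely ineffective and dodecyl maltoside gives mostly material below your 2 MDa cutoff. You could get a respectable-looking lane and still miss the large assemblies, leaving the polymerase with misleadingly few partners. On the limited evidence available, SDS recovers the most protein and cross-links in your range.

Spend your replicates on SDS, and count on DSBU to keep partners attached. Combine equal volumes of suspension and buffered 2% SDS, wait 20 minutes at room temperature, and centrifuge for two minutes at 20,000 × g. Use a large-pore gel with 0.1% SDS in the cathode buffer. The detergent supplies the charge, so leave Coomassie out of both sample and buffer. Collect slices right to the top, since the polymerase runs at an apparent 8–9 MDa under these conditions, and support any new partner with interprotein cross-links.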